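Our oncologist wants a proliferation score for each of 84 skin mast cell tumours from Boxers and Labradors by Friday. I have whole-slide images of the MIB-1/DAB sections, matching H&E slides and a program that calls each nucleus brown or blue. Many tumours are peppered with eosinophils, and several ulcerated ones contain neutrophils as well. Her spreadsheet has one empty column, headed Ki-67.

My first thought is that granulocytes, being nondividing, will only dilute the score. But that requires them to stay blue, and they often turn weakly brown nonspecifically. If they pass the threshold more often than tumour cells do, the percentage goes up. They would contaminate positives per mm² as well, so I will look at their staining first.

If they are tinted, I need intensity classes. I will outline the tumours without ulcers, adnexa, large vessels or lymphoid aggregates, then measure mean DAB centrally in each nucleus. With 0 darkest and 255 lightest, my provisional classes are strong below 70, moderate 70–120, weak 120–170 and negative above 170. Most of my effort goes into tuning these on inflamed slides, until strong excludes granulocytes yet keeps convincing tumour nuclei.

Her column gets strong nuclei per mm² of tumour, checked against hand counts. I will attach percentages and class counts because paler proliferating cells are missed, and mark scores unreliable where inflammatory cells exceed 10% of tumour cells. Without KIT double labelling, I cannot claim tumour specificity.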